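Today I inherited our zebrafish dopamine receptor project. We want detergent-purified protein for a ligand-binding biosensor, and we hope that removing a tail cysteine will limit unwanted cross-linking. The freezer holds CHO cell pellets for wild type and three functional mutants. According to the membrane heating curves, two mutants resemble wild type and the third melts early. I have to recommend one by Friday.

I can't discard the early melter, since it might purify nearly as stable as wild type. Meanwhile, a normal-looking mutant could have lost palmitate, with the damage appearing only in detergent. Evidence for such reversals is thin, so I'll test ours.

I'll purify all four proteins into identical biosensor detergent buffer, heat them, and rank them by the fraction of background-subtracted activity retained. I'll also locate palmitate by tandem mass spectrometry of unreduced, unalkylated digests, seeking 238.23 Da added to cysteine. My recommendation will be a detergent-stable mutant that preserves that site.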